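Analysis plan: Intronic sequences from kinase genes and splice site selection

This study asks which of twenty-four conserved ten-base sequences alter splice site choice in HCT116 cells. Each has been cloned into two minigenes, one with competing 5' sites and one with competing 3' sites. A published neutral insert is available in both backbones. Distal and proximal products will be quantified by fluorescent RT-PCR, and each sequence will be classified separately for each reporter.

Baseline. The reference will be a panel of nine unrelated ten-base controls, including the published insert, each transfected in triplicate. Absence of exonic enhancers and silencers does not make an insert inert, as it may contain an intronic element that suppresses the intron-proximal site. Used alone, such a control would conceal equally active candidates and make inactive ones resemble enhancers. A panel is required even after screening, because activity can occur without a recognized motif.

Sequence screen. All controls and their cloning junctions will be searched for exonic enhancers, exonic silencers and every member of each conserved intronic motif family. If no catalog is available, five- to seven-base words will be counted in mammalian alignments covering 400 intronic bases on both sides of internal exons. Words with excess conservation for their length will be flagged by chi-squared test at Bonferroni-corrected p below 0.001.

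Control review. The outcome is distal / (distal + proximal). Within each reporter, controls will first be compared among themselves. Those with both a motif match and a shift in the predicted direction will be reclassified and listed. Unexplained outliers will be retained and plotted.

Primary comparison. Each candidate will be compared with the mean of the retained controls by t test, with a threshold of p below 0.01. Effect sizes will be presented beside the spread among control sequences, since replicate agreement reflects precision alone.

Sensitivity analysis. Testing will be repeated against the most suppressive retained control. Suppressor calls passing both comparisons will be labeled robust. A candidate known only to match a suspect control will be labeled unresolved, or possibly suppressive if that control suppresses, and retested against the panel.

Limitations. The anticipated direction of bias is supported by limited evidence, chiefly from tandem-duplicated motifs, and may differ with position, flanking sequence or cell type. The published insert's offset from the other controls will therefore be measured in both backbones. No role in the native genes will be inferred.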